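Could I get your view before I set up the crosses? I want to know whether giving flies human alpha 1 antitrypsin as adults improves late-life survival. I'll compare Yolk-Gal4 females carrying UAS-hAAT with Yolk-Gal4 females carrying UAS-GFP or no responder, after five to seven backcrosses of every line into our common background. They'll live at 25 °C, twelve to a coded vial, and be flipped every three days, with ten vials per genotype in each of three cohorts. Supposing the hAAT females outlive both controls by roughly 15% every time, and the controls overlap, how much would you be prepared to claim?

The driver suits the question, since Yolk-Gal4 acts in the adult female fat body. It needs no inducing drug or temperature shift that might itself alter survival. Gal4 is present in every group, and the overlap between GFP and driver-only females argues against a harmful GFP control creating an apparent benefit. Food, vials and flipping are shared, with no evident reason to favour one genotype.

The UAS-hAAT insertion does more than supply a coding sequence. It occupies a genomic site, usually carries an eye-colour marker, and may leak slightly without Gal4. Backcrossing removes most unlinked variation but retains the insertion and its neighbouring DNA. To explain the result, that single-copy region would have to add 15% to lifespan by itself. This is possible, but less likely than an effect of strong driven expression, particularly if the GFP construct shares its marker and landing site. Backcrossed UAS-hAAT females without the driver would test it cheaply.

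The protein also has a second possible action. Unlike ordinary GFP, hAAT is secreted, so it shares the fat body's export machinery with yolk proteins and could reduce egg production, which can lengthen life. Nothing given suggests a large reduction, and even that would be a route by which expression improves survival. Egg counts would help to interpret the benefit without deciding whether it exists.

The supposed result would support the claim that adult fat-body expression of hAAT extends female lifespan by roughly 15% in this background, on this diet, at 25 °C. Expression should be confirmed, and the responder-only cross is worth adding now to secure the attribution. A specifically late-life benefit requires the survival curves to show lower mortality at older ages, rather than just fewer early deaths. The experiment would not establish protease inhibition or reduced inflammation as the mechanism, or a benefit in males or from administered protein.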